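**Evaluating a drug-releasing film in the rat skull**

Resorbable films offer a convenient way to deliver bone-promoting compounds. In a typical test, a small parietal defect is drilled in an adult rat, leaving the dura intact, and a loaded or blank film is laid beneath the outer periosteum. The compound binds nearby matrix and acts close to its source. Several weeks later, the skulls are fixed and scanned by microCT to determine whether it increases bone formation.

Pooled volume can dilute a local gain with old bone and with dural bone the compound may never reach. Establish where the compound goes, and make new bone there the primary outcome. On central sections that include a fixed flanking length, trace new bone separately above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Average per animal and compare treatments within each site. Limited mouse evidence puts over half of new bone on the dural side, so measure that share in your own control rats.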